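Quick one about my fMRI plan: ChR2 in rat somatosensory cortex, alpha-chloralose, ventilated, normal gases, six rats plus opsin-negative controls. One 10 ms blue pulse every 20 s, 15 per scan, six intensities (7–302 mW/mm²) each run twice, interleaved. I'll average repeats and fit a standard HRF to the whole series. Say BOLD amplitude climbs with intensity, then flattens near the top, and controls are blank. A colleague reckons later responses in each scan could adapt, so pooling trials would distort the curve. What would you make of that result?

For adaptation to matter, something would have to remain substantially unrecovered 20 s after a single 10 ms flash. Cortical adaptation and short-term synaptic depression mostly clear within a few seconds. ChR2 recovers from desensitisation over seconds to tens of seconds, but one brief pulse desensitises only part of the pool, and most of that will be back before the next. The haemodynamic response to such a short event in a rat is largely over in roughly 10 s. You are stimulating at 0.05 Hz with the light on for 0.05% of the time, so there is little to carry over.

Any small drop after the first pulse would settle quickly and shift a 15-trial average only slightly. To manufacture a plateau, the loss would have to be large and concentrated at the highest intensities, which is implausible with that much rest. Interleaving also keeps slow changes in anaesthesia or physiology from lining up with intensity, and the blank controls argue against heating or a visual response to the light.

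Flattening is what you would expect as the opsin near the tip saturates and extra light recruits progressively less tissue, although BOLD alone won't tell you how much of the ceiling is neural and how much is vascular.

I'd pool the trials as planned and report a real, opsin-dependent BOLD response that rises with light intensity and saturates towards the top of your range.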